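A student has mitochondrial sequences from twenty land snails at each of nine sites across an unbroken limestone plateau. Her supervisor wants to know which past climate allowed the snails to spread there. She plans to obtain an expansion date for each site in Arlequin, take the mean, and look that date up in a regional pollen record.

**1. Plot pairwise differences first, per site and pooled. What should she look for?**

She should look for two nonzero peaks that recur within sites.

**2. Why is a passed fit test insufficient?**

The spatial expansion model can pass while τ follows only the dominant peak. Sites sharing one history then give different dates, whose mean may select a climate in which nothing spread.

**3. What if two peaks recur?**

She should compare her curves with simulations of one and two expansions, then match each supported peak to the pollen separately. Those matches remain provisional, since secondary contact can look similar.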